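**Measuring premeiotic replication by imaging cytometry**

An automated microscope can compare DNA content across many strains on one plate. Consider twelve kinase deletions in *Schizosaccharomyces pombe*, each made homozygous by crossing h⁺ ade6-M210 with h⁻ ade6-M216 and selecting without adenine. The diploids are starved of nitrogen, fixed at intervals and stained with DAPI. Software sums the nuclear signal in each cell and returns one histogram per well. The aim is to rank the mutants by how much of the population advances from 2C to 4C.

Such a ranking assumes that every cell could enter meiosis, which requires expression of both mating types. Adenine selection does not ensure this. Some cells express only one type and should stay at 2C, imitating a replication defect, while others mate and enlarge the higher peaks. A DNA stain cannot reveal mating-type expression, whichever instrument reads it.

The remedy lies in strain construction. Start with prototrophic mat1-P and mat1-M parents that both carry H1Δ17, a deletion that prevents mating-type switching. Link natMX to one mat1 allele and hphMX to the other, and introduce each kinase deletion into both parents with a third marker. Mate on malt extract agar, then streak the next day onto yeast extract agar containing nourseothricin and hygromycin. Growth now demands both alleles. Use fresh colonies, since overgrown ones can enter meiosis.

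Switching is the probable rather than proven source of the mixture, because the selection also changes. Verify uniformity with different fluorescent reporters driven by the map3 and mam1 promoters, both of which starved cells should activate. Inspect the images too, since 4C content alone does not establish meiosis.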